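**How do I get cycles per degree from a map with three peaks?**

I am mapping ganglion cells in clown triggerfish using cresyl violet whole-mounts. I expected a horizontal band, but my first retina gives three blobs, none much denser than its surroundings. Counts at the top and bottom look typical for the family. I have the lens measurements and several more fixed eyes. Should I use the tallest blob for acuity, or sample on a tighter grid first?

Check the staining before doing either. Triggerfish have thick vitreous that can be hardest to remove from the centre and horizontal meridian. Cells beneath it stain weakly, so an unbroken band can appear as blobs with a maximum two to three times too low. Your top and bottom counts say nothing about that region, and a tighter grid will miss the same invisible cells.

1. Keep those other eyes available, since several preparations may fail.
2. Clear the vitreous thoroughly without scraping the cell layer. Look over the centre and meridian again, and note any remnants.
3. Mount the retina ganglion side up, dry it overnight in formalin vapour, and stain it.
4. Compare the meridian with the periphery before counting. This step matters most. Dark cells with wide gaps indicate real scarcity, but washed-out areas are unmeasured. If they touch the likely band or peak, start another retina.
5. Count about 200 sites, aiming for a coefficient of error below 0.1, and resample the peak at half the grid size.
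6. Include displaced amacrine cells if you cannot distinguish them, and state this. In reef fish they lie mostly outside specialised regions, so a blanket correction tends to understate the peak.
7. Multiply the lens radius in millimetres by 2.55 to get f. Calculate a = arctan(1/f) in degrees. With peak density D in cells/mm², acuity is √D/(2a) cycles/degree.
8. Compare your map with cone topography and with relatives, allowing for body size. Shallow reef fish typically reach 4–27 cycles/degree anatomically. Behavioural acuity above your estimate suggests missed cells.

Weak staining under vitreous has been seen directly, but how much error it causes is inferred from few retinas, and I cannot point to a proven best removal technique. If your three blobs return in clean, evenly stained mounts, accept them.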